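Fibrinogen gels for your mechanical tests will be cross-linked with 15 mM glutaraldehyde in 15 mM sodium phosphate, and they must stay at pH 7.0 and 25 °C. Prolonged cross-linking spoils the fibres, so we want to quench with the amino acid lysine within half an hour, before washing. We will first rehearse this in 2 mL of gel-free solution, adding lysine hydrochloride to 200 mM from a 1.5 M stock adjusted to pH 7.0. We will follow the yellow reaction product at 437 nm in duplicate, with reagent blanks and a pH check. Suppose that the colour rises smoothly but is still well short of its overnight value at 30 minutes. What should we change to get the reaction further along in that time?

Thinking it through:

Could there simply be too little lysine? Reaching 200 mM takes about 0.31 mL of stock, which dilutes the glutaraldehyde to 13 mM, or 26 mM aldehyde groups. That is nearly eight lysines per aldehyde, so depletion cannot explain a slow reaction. Would a still larger excess be faster? Simple mass action says so, provided nothing else changes. Yet this stock is a hydrochloride, so each increase in amine also adds salt to a very dilute buffer. A single concentration cannot tell me which influence dominates.

No calculation from this recipe predicts the outcome, which is an empirical peculiarity of the quench. The yellow product generally appears most quickly at around 50 mM, while 200 mM can lag behind even 20 mM. Salt is the suspected cause, on limited evidence. High doses still reach the same overnight colour, so only a time course shows the penalty. Colour is also an indirect guide to the aldehyde remaining.

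I would reduce the lysine hydrochloride, choosing the dose from timed curves at 20, 50, 100, 150 and 200 mM on a common absorbance scale. Add a tube containing 50 mM plus 150 mM NaCl, which should slow if salt is responsible, and confirm that pH stays at 7.0. I expect an improvement near 50 mM, without being sure of the exact optimum.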